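When does a blank result mean that nothing is there? Hydrogenase enzymes on a gel are revealed by a stain that needs hydrogen. With the few percent in an anaerobic chamber, even a major form can remain invisible, yet it appears under the pure gas. Forms probably differ in how much they require.

Clusters of the enzyme CaMKII are detected by spinning them into a pellet. A moderate spin collects those of the alpha form but leaves most beta clusters suspended, probably because they are smaller or looser. A harder spin recovers them. Each customary setting reaches only the easiest targets.

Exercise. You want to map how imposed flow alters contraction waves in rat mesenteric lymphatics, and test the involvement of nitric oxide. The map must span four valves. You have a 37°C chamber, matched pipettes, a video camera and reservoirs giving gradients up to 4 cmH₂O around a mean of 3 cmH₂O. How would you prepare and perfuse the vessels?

Solution. The apparatus caps the stimulus, whatever the specimen needs. Below its threshold, a working system gives only background. Here the gradient takes the place of the gas or spin, and the long segment that of the overlooked enzyme form. Its resistance probably keeps shear too low, so you would wrongly report that flow has no effect. Unlike the biochemists, you cannot turn up the input, and must strengthen the response.

In ordinary albumin saline, three- or four-valve segments seldom show inhibition at these gradients, although two-valve ones usually do. Fill the tubing, pipettes and lumen with 0.5% albumin saline containing 1 mM L-arginine, the precursor of nitric oxide. Apply inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O for two minutes each. Most vessels will slow and weaken; report this as enhanced. The supplement often defeats the synthesis inhibitor L-NAME at 100 µM, so test native dependence in separate, unsupplemented two-valve segments, before and after 20–30 minutes with the inhibitor.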